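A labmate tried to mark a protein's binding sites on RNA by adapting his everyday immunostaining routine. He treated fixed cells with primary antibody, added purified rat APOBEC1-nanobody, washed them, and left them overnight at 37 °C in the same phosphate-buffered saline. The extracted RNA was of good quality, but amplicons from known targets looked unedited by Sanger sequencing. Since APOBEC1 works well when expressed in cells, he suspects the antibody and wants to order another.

The overnight buffer is the first thing to change. Activity inside cells does not show that the isolated enzyme tolerates physiological salt. His saline holds nearly twice the 75 mM NaCl at which editing can vanish from Sanger traces, so the blank says little about his antibody.

Saline is useful earlier, as a temporary brake. He should bind the fusion, titrated around 1 µg/mL, and wash away the excess in saline on ice. He should then rinse twice with cold 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM NaCl. The rinses matter because leftover saline quickly raises the final concentration. Overnight incubation in this buffer at 37 °C lets editing proceed, whereas 25 °C is too cool. A sample without primary antibody will show whether the edits are targeted.

Results from other benches are mixed and the exact threshold is unknown, so he should first try his fusion on free RNA at 20 to 150 mM NaCl. Even in low salt, he should expect T peaks of only about a quarter of the signal.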